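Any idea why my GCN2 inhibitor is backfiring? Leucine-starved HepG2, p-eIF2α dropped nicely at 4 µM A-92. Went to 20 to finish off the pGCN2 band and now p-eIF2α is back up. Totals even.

You've probably overshot, so I'd go back to 4 µM. A-92 can block eIF2α phosphorylation while leaving GCN2 Thr899 autophosphorylation largely intact, so chasing that band can push you to doses that cause stress themselves. My best bet is that 20 µM switched on PERK. Even a strong pGCN2 band is acceptable if p-eIF2α and ATF4 are down near fed levels. This mismatch may not hold in every system, so check that 4 µM lowers both about as far as GCN2 siRNA does.

To test the rebound, run 0, 4 and 20 µM in both complete and leucine-free medium, with matched DMSO. If 20 µM raises p-eIF2α in fed cells too, the drug is acting independently of starvation. Add a 20 µM lane with about 100 nM GSK2606414, and blot for the PERK mobility shift, using thapsigargin as a positive control. Losing the rebound would point to PERK. Keep that inhibitor low, since micromolar doses can activate GCN2.

If the rebound survives PERK inhibition, general toxicity acting through another eIF2α kinase is next. Look for rounding or precipitate, and shorten the exposure to an hour or two. Also check whether the fivefold dose increase took your DMSO much above 0.1%, in which case use a stronger stock.

If you need deeper inhibition, try 2, 4, 6 and 8 µM and take the lowest dose that prevents p-eIF2α and ATF4 induction without raising p-eIF2α in fed cells. Failing that, use GCN2 siRNA or titrate GCN2iB around 1 µM, bearing in mind that low nanomolar doses of it can activate GCN2.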